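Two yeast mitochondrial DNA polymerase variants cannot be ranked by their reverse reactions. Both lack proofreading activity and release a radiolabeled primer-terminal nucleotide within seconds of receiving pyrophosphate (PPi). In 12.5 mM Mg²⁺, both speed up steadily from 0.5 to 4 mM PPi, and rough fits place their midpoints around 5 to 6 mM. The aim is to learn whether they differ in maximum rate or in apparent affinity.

Add magnesium last, to enzyme and DNA already containing PPi, once you know that neither variant binds PPi metal-free. You can then reach 12 mM and better separate affinity from maximum rate. Staying under the solubility ceiling of about 5 mM is unnecessary if sampling ends before precipitation, some 30 seconds after mixing.

Compare hyperbolic fits of the unscaled rates, because metal-occupancy corrections exaggerate slowing whenever a step other than chemistry is limiting. This behavior is not established for every polymerase, so time the onset of cloudiness and repeat the top concentration with additional Mg²⁺.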